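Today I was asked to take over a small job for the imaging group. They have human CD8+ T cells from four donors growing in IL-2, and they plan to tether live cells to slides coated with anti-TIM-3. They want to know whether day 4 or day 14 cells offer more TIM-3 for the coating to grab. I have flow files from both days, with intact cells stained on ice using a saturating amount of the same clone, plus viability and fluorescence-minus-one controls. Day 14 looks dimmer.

The routine approach is to compare surface medians, and its weakness is that it overlooks protein within the cell. That would matter if I were being asked about overall expression. Late effectors can accumulate TIM-3 internally, so a surface decline can conceal a rising total, and I would then need both measurements together.

Here, though, the antibody will be attached to a slide and the cells will be alive. The coating can grab only exposed TIM-3, which is exactly what these files measure, with the same clone. Permeabilizing would add signal from molecules that the slide cannot touch.

I'll therefore do the ordinary analysis. I'll gate live CD8+ singlets, check that acquisition settings match, subtract each control median, and divide day 14 by day 4 within each donor. If the lower signal holds across donors, I'll tell the group that day 4 cells offer more accessible TIM-3 and recommend starting with those. No additional staining is needed.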